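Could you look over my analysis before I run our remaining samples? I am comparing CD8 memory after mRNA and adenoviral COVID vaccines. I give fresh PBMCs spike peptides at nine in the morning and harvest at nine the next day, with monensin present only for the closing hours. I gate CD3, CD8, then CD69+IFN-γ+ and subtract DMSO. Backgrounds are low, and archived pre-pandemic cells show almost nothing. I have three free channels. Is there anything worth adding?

Spend those channels on TCRγδ, Vα7.2 and CD161. During a full day of culture, IFN-γ released by spike-specific cells switches on MAIT, γδ and NK cells, which can outnumber the real responders. Your CD3 gate handles NK cells, but most MAIT cells land among your CD8s.

Your safeguards miss this. Bystanders become CD69+, and they stay quiet in DMSO and pre-pandemic samples because there is little recall response to set them off.

1. Move to about eight hours of stimulation if you can rerun the earlier donors. Both vaccine groups need the same protocol.
2. If you keep 24 hours, you must remove TCRγδ+ and Vα7.2+CD161-high events from live CD3+ singlets before gating CD8.
3. Report IFN-γ+ cells as a share of those cleaned CD8s, less the matching DMSO figure.
4. Confirm that peptide does not shrink the MAIT gate, which would suggest that cells are escaping it.

Finally, plot each donor with and without exclusions. MAIT numbers differ between people, so no single correction factor will rescue your earlier files.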